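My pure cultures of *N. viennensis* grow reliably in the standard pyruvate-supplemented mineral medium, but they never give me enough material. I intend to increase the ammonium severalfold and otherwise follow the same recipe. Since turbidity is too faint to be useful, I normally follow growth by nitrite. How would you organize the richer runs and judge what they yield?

Increase both ingredients together. Add up all the ammonium you will supply, feeds included, and give at least half as many moles of pyruvate, so 6 mM ammonium gets 3 mM. Pyruvate serves as an expendable peroxide scavenger, and its demand follows ammonia oxidation. An undersupplied culture can keep producing nitrite after growth has ended, so your usual readout would conceal the shortage and exaggerate the yield. Because the true minimum is unsettled, keep counting cells through harvest. If counts level off while nitrite climbs, replenish pyruvate promptly and recount.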